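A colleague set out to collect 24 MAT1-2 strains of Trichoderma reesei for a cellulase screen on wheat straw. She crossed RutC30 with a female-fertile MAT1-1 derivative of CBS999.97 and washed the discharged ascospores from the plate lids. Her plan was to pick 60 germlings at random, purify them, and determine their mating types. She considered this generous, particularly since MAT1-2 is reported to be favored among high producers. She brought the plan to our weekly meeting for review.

The plan is likely to yield only about 16 of the strains she needs, even if every germling establishes. It assumes equal mating types, whereas this pairing can be expected to give a little over a quarter MAT1-2. Random picking samples only the survivors of meiosis and germination. The reported preference among high producers is an enrichment over that low baseline, and does not make MAT1-2 plentiful.

She should revise the plan as follows.

First, she should take the parentage into account. RutC30 is heavily mutagenized and carries chromosomal rearrangements, so 1:1 cannot be assumed.

Second, and most importantly, she should plan from the frequency among all viable progeny. For these parents, a suitable planning value is p = 0.27, with 0.22 as a cautious alternative. With a different partner, she would need a pilot of 50–100 unselected isolates or, failing that, a pessimistic fraction and spare frozen ascospores.

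Third, she should calculate the batch size. For k = 24, the average requirement is k/p, or about 89 viable isolates. About 95% assurance requires the smallest n meeting np − 1.645√(np(1−p)) ≥ k − 0.5, which is 117. At the cautious value it is 144. If nine in ten germlings establish, she should pick 160.

Fourth, she should spread about 30 ascospores per water-agar plate, incubate at 30°C for at least 48 hours, and pick every germling on each plate used. This avoids favoring fast growers, and contaminating conidia barely develop on that medium.

Finally, she should type the isolates against fertile testers of both mating types and compare her fraction and its binomial interval with the planning value.

That last check matters because the evidence is limited to one parental pair. Spore death caused by rearrangements is a plausible explanation but has not been proved. Her own counts should guide any further batches.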